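Vessel-tracing software is meant to count branches. Trained on eye and chick membrane photographs, it can draw one wide skin vessel as a mesh of small ones, inflating the count, possibly because that width is unfamiliar.

Likewise, scaling from long polymer chains badly underestimates how much short polymer will clump coated beads, perhaps because short chains penetrate the coating. Each rule treats the dimensions of its original subjects as universal.

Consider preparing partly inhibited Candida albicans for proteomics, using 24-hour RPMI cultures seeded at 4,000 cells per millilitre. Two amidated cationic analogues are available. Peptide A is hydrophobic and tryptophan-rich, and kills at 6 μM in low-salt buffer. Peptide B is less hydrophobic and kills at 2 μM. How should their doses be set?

Any common conversion would span different kinds of molecule, pulling predictions toward the kind it describes. Here hydrophobicity corresponds to vessel width or chain length. A tenfold salt allowance gives A 60 μM, which would probably leave nothing to harvest.

Sparse evidence shows that analogues can need quite different corrections. A peptide like A can inhibit dilute cultures at its buffer concentration, probably helped by salt tolerance, whereas one like B needs about thirtyfold more. Measure each IC90, the concentration reducing metabolism by 90%, in the intended cultures, and use a quarter to a half. If A's is 6 μM and B's is 60, start A at 1.5 to 3 μM, below its buffer value, and B at 15 to 30.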